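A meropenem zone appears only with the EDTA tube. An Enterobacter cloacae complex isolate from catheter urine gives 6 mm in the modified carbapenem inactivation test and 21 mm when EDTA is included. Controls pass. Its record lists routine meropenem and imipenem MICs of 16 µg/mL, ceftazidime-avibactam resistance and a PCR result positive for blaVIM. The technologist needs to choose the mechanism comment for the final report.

This is the expected behavior of a metallo-β-lactamase producer, and the assay needs no repair.

Doubt is warranted when both tubes read positive but carbapenem MICs are low or unavailable and no matching gene has been found. The test's dense suspension can allow weak serine enzyme activity to empty a disk, and EDTA with meropenem may hold back susceptible cells, imitating inhibition. Enzyme class must then be checked directly.

In this record, the organism resists carbapenems at an ordinary testing density and has a VIM gene that explains the EDTA response. Ceftazidime-avibactam resistance fits as well, since avibactam does not inhibit metallo-enzymes.

Apply the normal criteria. A 6 mm zone is positive for carbapenemase activity. Subtracting it from the EDTA zone gives 15 mm, and an increase of at least 5 mm indicates a metallo-β-lactamase. Select "VIM metallo-β-lactamase detected," issue the susceptibility results, and alert the clinician and infection control staff. Do not delay the report for additional inhibitor work or sequencing.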